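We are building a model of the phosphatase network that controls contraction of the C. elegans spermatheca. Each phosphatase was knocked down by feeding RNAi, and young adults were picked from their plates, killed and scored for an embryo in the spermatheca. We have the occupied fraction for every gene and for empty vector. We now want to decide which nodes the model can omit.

Start from what produces the count. If embryos enter at rate r and stay for a mean time T, occupancy is approximately rT. Because these worms crawled until death, T reflects spermathecal contraction plus any push from the body wall. If that push compensates for weak contraction, T barely changes, and a real regulator gives control occupancy. Counting more worms only estimates that same value more precisely.

Omitting a node therefore requires watching transit without crawling. Keep genes that raise occupancy. For the rest, immobilize live young adults on 5% agarose with 0.05 µm polystyrene beads, and film the first ovulation at one frame per second until exit or for 30 minutes.

With failure probability p, all n animals succeed with probability (1 − p)^n, so five movies miss a 30% defect 17% of the time. Choose n accordingly. Count unfinished transits as failures, and compare failures and timings with identically mounted controls.

Omit only genes that look normal in both assays, leaving unfilmed ones unresolved. Compensation by movement is untested, and evidence for missed regulators rests on one gene, so label additional nodes "defective under immobilization."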